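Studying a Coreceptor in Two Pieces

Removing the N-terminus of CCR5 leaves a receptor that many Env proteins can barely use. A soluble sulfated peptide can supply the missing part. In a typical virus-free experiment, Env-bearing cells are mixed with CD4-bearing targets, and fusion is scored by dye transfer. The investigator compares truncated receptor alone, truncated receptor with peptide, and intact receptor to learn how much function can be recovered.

Keep the peptide present throughout a two-hour preincubation at the warmest temperature that prevents fusion, about 27°C, and then through two hours at 37°C. Engagement of the truncated receptor is apparently slow and peptide-dependent, so time spent without peptide does not advance it. Immediate warming probably inactivates Env too soon and can understate rescue severalfold. Reserve 18°C for intact CCR5, because the shortened receptor engages poorly in such cold. Since few Envs underlie this advice, confirm the advantage against wells warmed immediately and wells given peptide late.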